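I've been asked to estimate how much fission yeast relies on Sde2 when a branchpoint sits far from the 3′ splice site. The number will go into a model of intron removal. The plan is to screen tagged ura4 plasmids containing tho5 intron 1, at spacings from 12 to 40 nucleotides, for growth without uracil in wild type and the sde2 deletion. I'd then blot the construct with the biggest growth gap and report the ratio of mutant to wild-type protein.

That ratio needs a solid denominator. The growth screen will favor about 30 nucleotides, where even wild type makes little protein, so I'd be dividing one faint signal by another. At about 21, both strains grow, yet their protein levels differ more clearly. I'll blot the full series in both strains, with 12 nucleotides as the detection control, and mark bands near background as unquantifiable. Any RT–PCR will begin at 21. The model gets the protein ratio at 21 nucleotides, labeled with that spacing, and I'll report the 30-nucleotide result as a growth phenotype.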